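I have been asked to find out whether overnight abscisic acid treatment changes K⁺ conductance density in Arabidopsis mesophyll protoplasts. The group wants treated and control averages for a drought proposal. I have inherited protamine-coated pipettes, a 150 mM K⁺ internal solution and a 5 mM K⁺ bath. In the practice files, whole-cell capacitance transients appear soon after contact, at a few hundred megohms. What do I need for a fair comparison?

Such records arise when the membrane ruptures before a gigaseal forms. If I wait near E_K for sealing, inward current will often grow until the cell dies, leaving few cells to compare. I will therefore command 0 mV before contact, throughout settling, and for 20–30 seconds between sweeps in both groups. The current usually declines and steadies within ten minutes. K⁺ channels stay open there, so I will skip leak subtraction and check resistance with small steps. This advice comes from one laboratory, so I will log my own losses.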